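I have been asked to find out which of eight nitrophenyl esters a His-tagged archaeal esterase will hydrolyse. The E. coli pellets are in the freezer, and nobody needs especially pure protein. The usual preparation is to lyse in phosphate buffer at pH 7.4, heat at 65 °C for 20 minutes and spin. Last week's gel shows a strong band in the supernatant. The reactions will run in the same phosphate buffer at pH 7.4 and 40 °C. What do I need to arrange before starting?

A band in a heated supernatant shows solubility only at the pH of that supernatant. Enzyme enriched at neutral pH can still largely precipitate in acid, making good substrates look inactive, although evidence for this comes from just one reductase. For an acidic assay I would consider unheated metal-affinity purification, eluting at pH 7.4 and acidifying during reaction assembly. My esterase stays at pH 7.4 throughout, so I will heat and spin as usual. I will confirm that one aliquot stays soluble and active under assay conditions, then run all eight esters.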